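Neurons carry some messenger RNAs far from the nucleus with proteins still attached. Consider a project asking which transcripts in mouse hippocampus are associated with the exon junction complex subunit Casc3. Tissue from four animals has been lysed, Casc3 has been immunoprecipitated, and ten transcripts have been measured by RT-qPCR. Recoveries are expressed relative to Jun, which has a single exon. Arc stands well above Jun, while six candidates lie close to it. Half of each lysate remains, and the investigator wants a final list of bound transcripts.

Judge each transcript against its own recovery in a matched control immunoprecipitation (IP). Jun cannot be assumed to mark zero binding. Although splicing deposits the complex, Casc3 and eIF4A3 also crosslink weakly to intronless RNAs as a class in human cells. The six candidates could therefore resemble Jun because all seven are bound.

Divide each lysate into an input, a Casc3 IP, and an IP with an equal amount of matched IgG. Run every amplicon on all three. Treat Jun and another intronless mRNA as test transcripts, with no-RT controls.

Calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP. Enrichment is the Casc3 percentage divided by the IgG percentage. Report both percentages and analyze log ratios across animals. Where IgG falls below the quantification limit, substitute that limit and call the enrichment a lower bound.

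Findings vary between laboratories, and the bias could be negligible for Jun in mouse brain. Accept it as a negative only if its recovery is near IgG and unchanged by confirmed Casc3 depletion.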